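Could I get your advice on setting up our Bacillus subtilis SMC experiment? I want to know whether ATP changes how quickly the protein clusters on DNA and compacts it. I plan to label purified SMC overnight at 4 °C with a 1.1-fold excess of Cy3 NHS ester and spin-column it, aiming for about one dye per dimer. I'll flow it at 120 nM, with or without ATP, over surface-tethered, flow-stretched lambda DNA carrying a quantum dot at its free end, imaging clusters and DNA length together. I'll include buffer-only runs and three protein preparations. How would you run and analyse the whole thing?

Let's follow the dye first. It can attach to SMC, hydrolyse or react with Tris, so we label in amine-free buffer, remove free dye and measure both labelling and protein recovery. At one dye per dimer, roughly 37% of dimers stay dark, which is fine for clusters once we calibrate brightness.

Could the dye spoil DNA binding or protein contacts? To distort the comparison, it would have to hit critical residues on a substantial share of dimers. With one dye spread over a couple of hundred lysines, that is unlikely. The quantum dot also lets us confirm this by measuring compaction with mock-labelled protein.

Next, SMC can stick to tubing and glass or reach the DNA, so we passivate and time its arrival from the rise in background fluorescence. Once bound, it may be carried towards the tether as DNA shortens, and neighbouring clusters may merge. We therefore track total intensity along the DNA as well as spot number, using a far-red quantum dot to keep the channels separate.

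The plan should work as it stands. We split each preparation between ATP and no ATP, matching free magnesium, salt and flow, since tension opposes compaction. We record baseline length, add 120 nM SMC and use illumination gentle enough to limit bleaching, excluding stuck or broken tethers. For each DNA, we extract the lag, intensity growth rate, shortening rate and final extension, then compare conditions within preparations. Plotting shortening against bound intensity tells us whether ATP changes loading or compaction per bound SMC.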